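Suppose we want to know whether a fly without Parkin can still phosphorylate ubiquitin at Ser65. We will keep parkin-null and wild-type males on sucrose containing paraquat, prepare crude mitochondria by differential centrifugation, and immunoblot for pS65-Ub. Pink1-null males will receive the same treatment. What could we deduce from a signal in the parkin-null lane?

A lane reports the pS65-Ub that was both made in the fly and retained through preparation. It follows that fractions are useful when enough signal reaches the pellet. Untreated parkin nulls are the troublesome case: their strong accumulation shows in whole lysate, while crude fractions look much like wild type.

These males, however, receive paraquat, and the induced signal is readily detected in fractions even without Parkin. A signal present in parkin nulls and absent from Pink1 nulls therefore demonstrates Pink1-dependent phosphorylation without Parkin. Prepare the mitochondria as planned.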